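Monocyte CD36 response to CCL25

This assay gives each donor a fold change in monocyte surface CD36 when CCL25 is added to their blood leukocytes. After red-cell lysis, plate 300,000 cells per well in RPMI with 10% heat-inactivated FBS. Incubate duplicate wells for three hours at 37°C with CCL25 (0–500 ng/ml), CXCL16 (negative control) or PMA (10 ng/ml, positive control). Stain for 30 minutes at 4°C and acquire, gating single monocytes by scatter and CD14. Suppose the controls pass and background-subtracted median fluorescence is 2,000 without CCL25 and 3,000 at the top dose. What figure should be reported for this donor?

Your monocytes first pass through lysis buffer, which could activate them and bring some stored CD36 to the surface. However, every well comes from the same preparation, so lysis alone can't create a 50% difference between them. Neighbouring leukocytes could relay a CCL25 signal, but that belongs within the response you've defined, which is to CCL25 added to mixed leukocytes.

During incubation, monocytes could also acquire CD36 by binding residual platelets, which your gate wouldn't exclude. To explain the result, CCL25 would have to add platelet signal equal to half the entire baseline. Ordinary low-speed washes remove many platelets, and CCL25 isn't a recognised strong platelet agonist, so that is unlikely.

At harvest, some monocytes may stay on the plastic. Losing cells doesn't itself move a median, though. CCL25 would have to cause substantial extra retention specifically of CD36-low cells, and nothing here suggests that. Chilling and harvesting all wells alike is sufficient. Cold staining then limits internalisation, the gate removes other leukocytes, and you have already subtracted the background that would otherwise compress the ratio.

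Report a 1.5-fold change in monocyte surface CD36 for this donor (3,000 divided by 2,000), equivalent to a 50% increase in background-subtracted median fluorescence after three hours with 500 ng/ml CCL25 in mixed blood leukocytes.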